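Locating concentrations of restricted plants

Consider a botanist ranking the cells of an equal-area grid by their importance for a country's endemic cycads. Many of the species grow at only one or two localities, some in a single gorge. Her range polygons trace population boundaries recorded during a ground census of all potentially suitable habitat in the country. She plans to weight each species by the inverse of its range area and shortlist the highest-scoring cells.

A hasty ranking that discounted the one-locality species as collecting artifacts would demote the very gorges that matter most. Such artifacts do arise in poorly sampled groups, where an arbitrary buffer around a lone record stands in for an unknown and usually larger range. In broad-scale work of that kind, adding a constant of around 60,000 km² to each area helps keep collecting sites from posing as hotspots.

Here the polygons follow observed population edges, and all potentially suitable habitat was searched. The areas are measurements, and a cycad mapped in one gorge can reasonably be taken to live only there. A large constant would make ranges of 10 km² and 1,000 km² count almost equally, discarding a real hundredfold difference.

The botanist should therefore proceed as planned. She calculates the area A of each range, gives the species a weight of 1/A, and totals the weights of the species present in each cell. She then ranks the cells and applies a stated threshold. An isolated cell near the top belongs on her shortlist.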